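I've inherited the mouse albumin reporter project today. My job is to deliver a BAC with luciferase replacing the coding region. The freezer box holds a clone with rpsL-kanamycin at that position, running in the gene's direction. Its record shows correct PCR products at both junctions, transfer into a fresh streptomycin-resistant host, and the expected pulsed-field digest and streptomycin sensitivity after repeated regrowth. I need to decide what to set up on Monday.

Should I rebuild this with the cassette reversed? Orientation matters when it prevents a stable intermediate from being recovered, as happens with the gene's direction at human transthyretin. At an untried locus I would make both versions. But this clone has already kept its structure and streptomycin sensitivity through retransformation and regrowth, which is exactly what I would be testing for. I'll use it as it is. I'll restore recombineering functions, exchange in luciferase in the gene's direction under streptomycin selection, retransform, repeat the digest, and sequence the insert and junctions.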